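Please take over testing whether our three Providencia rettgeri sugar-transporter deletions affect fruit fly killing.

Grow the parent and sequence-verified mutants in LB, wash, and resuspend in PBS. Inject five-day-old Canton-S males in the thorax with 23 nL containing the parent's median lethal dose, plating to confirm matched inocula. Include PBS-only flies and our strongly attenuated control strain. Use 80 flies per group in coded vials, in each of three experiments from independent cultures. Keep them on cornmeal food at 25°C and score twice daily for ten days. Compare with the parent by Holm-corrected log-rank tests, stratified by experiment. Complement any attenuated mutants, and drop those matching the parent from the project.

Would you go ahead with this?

A dead fly could reflect the wound, the husbandry or the infection, so we first ask whether we can separate them. The PBS-only flies reveal deaths from injection and ten days of housing. Washing removes spent LB and secreted material, while plating guards against a mutant looking weak simply because we delivered fewer live cells. Using males also avoids larvae churning the food and trapping adults.

Next, could a real defect be hidden? An overwhelming dose might kill everything regardless of genotype, but the parent's median lethal dose leaves room for survival to move either way. The attenuated strain shows whether each experiment can register reduced killing. With 240 flies per group, we should, as a rough estimate, detect a fall in mortality from 50% to about 35%. Subtler effects could escape, which seems an acceptable limit when choosing mutants to pursue. Twice-daily scoring for ten days should capture both acute deaths and a substantial delay.

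We might worry that dietary sugar could mask a transport defect, but injected bacteria draw on nutrients inside the fly, and every group eats the same food. Another transporter might compensate for a deleted one, and injection bypasses the gut. Both limit what a negative result means, but neither makes it wrong for our question, which is whether each single deletion changes killing in this infection. Dropping a mutant does not require us to claim that its sugar is irrelevant.

Finally, a mutant could look attenuated because of a secondary mutation or an effect on neighbouring genes. Sequence verification and complementation address that. Slower growth inside the fly would be a legitimate way for a transporter to affect killing.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, with the remaining risk being that we set aside a mutant whose effect is small.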